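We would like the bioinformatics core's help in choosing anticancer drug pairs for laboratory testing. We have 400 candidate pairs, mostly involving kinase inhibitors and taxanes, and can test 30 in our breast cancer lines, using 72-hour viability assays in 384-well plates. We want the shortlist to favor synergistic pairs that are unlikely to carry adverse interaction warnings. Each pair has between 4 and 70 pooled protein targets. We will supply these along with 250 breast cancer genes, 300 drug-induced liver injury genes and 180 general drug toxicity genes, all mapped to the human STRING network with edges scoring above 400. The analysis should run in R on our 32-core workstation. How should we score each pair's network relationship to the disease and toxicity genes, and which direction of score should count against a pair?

The natural approach is to reward targets near breast cancer genes and penalize targets near toxicity genes. With 4 to 70 targets per pair, raw distances would favor large sets and heavily studied kinases, but random sets matched for size and degree largely correct that. Computation is no obstacle if you calculate distances once in igraph.

The direction is harder. A shortest path starting from a kinase in STRING at this threshold quickly meets hubs such as AKT1 or TP53, and from there reaches apoptosis, stress and inflammatory genes in a step or two. Those processes underlie both tumor killing and tissue injury, so your three lists may look like much the same neighborhood. Degree matching does not remove that shared biology, and subtracting toxicity proximity risks discarding your most active pairs.

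Would the penalty at least remove warnings? In a patient, taxanes and many kinase inhibitors meet at CYP3A4, CYP2C8 or P-glycoprotein, where one can alter the other's exposure. Other warnings reflect additive QT prolongation or marrow suppression. A pooled target list does not say which drug inhibits an enzyme and which depends on it, and your viability plates will not reveal hepatic interactions. So I cannot assume that closer means more warnings, and I have no grounds to reverse the sign either.

For each gene list, I would average the distance from each target to its nearest listed gene and convert that to a z score against 1,000 matched random sets, with negative meaning closer. Count a higher disease z score against a pair. Report both toxicity scores, but let neither direction count against it. Instead, screen all 400 pairs against drug labels and an interaction database, exclude those with serious warnings, and take the best 30 remaining by disease score. I am fairly confident this will avoid warnings better than a network penalty, but much less sure it will enrich for synergy, which your assays must establish.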